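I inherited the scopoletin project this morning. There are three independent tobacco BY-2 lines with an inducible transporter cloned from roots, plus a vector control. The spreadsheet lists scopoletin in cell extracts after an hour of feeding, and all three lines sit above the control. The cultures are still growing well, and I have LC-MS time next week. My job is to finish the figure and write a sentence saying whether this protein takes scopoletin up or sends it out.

My first instinct is to write "uptake", but what happens to scopoletin during that hour? Tobacco cells glucosylate it and store the product, so the spreadsheet may omit most of what was inside. An exporter could be depleting that store while leaving more free scopoletin. Having three lines agree doesn't help, because they share the same blind spot. I need totals, inside and out.

First I'll run fed and unfed vector cells to see the native background and the derivatives. Scopolin should appear 162.053 Da above the parent, and I'll look for further hexose additions. If there is hardly any conversion, I can get by with scopoletin in cells and medium.

Then I'll repeat the feeding at matched density, giving the control the same inducer. I'll filter and immediately freeze both cells and filtrate. The cells go into acidified methanol, and I'll quantify parent and glycosides in both fractions. I must order a scopolin standard, since its response won't match scopoletin's. If my instrument slot falls through, I can measure before and after β-glucosidase, provided I verify complete hydrolysis.

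Everything gets converted to moles per flask and summed as C for cells and M for medium. The figure should show C/(C + M), with recovery, (C + M)/dose, beside it so that I don't mistake uneven losses for transport.

If the lines retain less and their medium gains, I'll write net export, whatever the free pool does. If they retain more and the medium is depleted, I'll write import. If only the free-to-glycoside ratio moves, I'll suspect metabolism or compartmentation.

Afterwards I'll compare the protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase. A shortfall would hint at an internal pool, though a link between that and extra free compound is unproven. Silenced plants, if available, should secrete less and store more conjugate if this is an exporter. Naming the transported form would take liposomes. Today's caption gets no direction.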